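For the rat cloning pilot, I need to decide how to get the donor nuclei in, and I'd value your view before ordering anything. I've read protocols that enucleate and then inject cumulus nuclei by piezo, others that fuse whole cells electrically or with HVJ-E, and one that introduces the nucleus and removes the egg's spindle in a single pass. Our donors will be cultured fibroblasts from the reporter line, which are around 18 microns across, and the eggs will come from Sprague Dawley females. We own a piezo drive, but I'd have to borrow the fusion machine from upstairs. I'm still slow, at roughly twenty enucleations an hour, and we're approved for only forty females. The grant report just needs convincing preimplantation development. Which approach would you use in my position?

I'd fuse with HVJ-E. Fibroblasts that size are tough to rupture and need a wide injection pipette, which fragile rat eggs tolerate poorly. It also avoids borrowed equipment and a pulse that could activate the eggs early. Keep the piezo for the zona.

Your bigger problem is that rat eggs activate spontaneously soon after collection and then reprogram poorly, so plan around your speed.

- Collect about 14 hours after hCG, killing one female at a time, and manipulate batches of five to eight.
- Use about 5 µM MG132 from collection through fusion to hold the arrest. Keep exposure short, ideally under two hours, and wash it out at activation.
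- Use confluent or serum-starved fibroblasts, choosing small, smooth cells.
- Enucleate in 5 µg/mL cytochalasin B, dip the donor in HVJ-E, and press it against the egg membrane through the same hole. Check fusion at 15 to 30 minutes.
- Activate about an hour after fusion. A reasonable start is 5 µM ionomycin for five minutes, then 2 mM 6-DMAP for three hours. Culture in mR1ECM.

I'd spend six females establishing activation and culture with parthenotes and fertilized controls, eight on practice, and twenty on cloning, leaving six spare. Build speed on surplus mouse eggs if available. Stain a few early reconstructs before activation, because a donor nucleus that hasn't condensed suggests the cytoplast has already lost its arrest.

If that keeps happening, introduce the donor first and remove the spindle immediately afterwards. Borrow the electrofusion machine if HVJ-E fusion stays below about half. Single-pass piezo injection becomes attractive once you're quick, particularly if you can use cumulus cells from reporter females.

Rat clones often arrest at two cells, so avoid promising blastocysts. Cleavage alone won't be convincing, since parthenotes cleave too. Confirm enucleation by staining the removed karyoplasts, and report nuclear counts and reporter expression beyond the two-cell stage.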